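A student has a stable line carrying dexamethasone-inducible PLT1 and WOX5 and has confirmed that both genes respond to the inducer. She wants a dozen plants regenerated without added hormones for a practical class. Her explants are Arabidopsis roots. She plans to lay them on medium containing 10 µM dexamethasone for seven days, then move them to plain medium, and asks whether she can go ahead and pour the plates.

**1. When does putting this inducer in the medium prevent plant recovery?**

This happens in stable PLT1/WOX5 tomato lines. On 10 µM dexamethasone, their explants become covered in embryo-like structures that stop at the globular stage. The remedy there is to use inducer-free medium and place an alginate bead loaded with 10 µM dexamethasone on the upper leaf surface. Fewer embryos form, but they can become plants.

**2. Which fact decides whether she needs that remedy?**

She is using Arabidopsis roots. These regenerate on 10 µM dexamethasone medium, either continuously or after a pulse of five to seven days. Sharing the genes and the inducer with tomato does not mean sharing its arrest, so she has no reason to make beads.

**3. What should she do?**

She should pour the plates as planned, induce the roots for seven days, and transfer them to medium without dexamethasone or hormones. A few roots on solvent-only medium will show whether regeneration depends on induction. She can then grow the regenerants on and choose twelve rooted plants.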